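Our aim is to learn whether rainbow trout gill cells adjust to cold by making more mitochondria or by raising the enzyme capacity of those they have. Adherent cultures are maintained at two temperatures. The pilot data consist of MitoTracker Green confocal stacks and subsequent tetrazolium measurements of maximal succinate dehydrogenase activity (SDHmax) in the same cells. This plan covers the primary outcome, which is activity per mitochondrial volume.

Dividing the pilot rates by the pilot volumes could understate capacity and mistake a dye effect for acclimation. MitoTracker Green can lower SDHmax at just 200 nM for 15 minutes, regardless of extensive washing or an artificial electron carrier. The evidence is sparse and concerns human cells, so trout cells need their own controls.

1. We will measure the bias at each growth temperature by assaying stained and unlabelled sister cultures. Pilot rates will be excluded from the primary outcome, as there is no general adjustment for them.

2. Paired measurements will use matrix-targeted GFP, which is not expected to change activity. The mammalian procedure uses CellLight Mitochondria-GFP at the manufacturer's dose for 24 hours at 37 °C, followed by a PBS wash. We must establish delivery at temperatures trout cells tolerate.

3. Before proceeding, we will require labelled, imaged cells to match unlabelled cells in SDHmax, with 20–30 cells per group.

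4. We will image evenly labelled, non-overlapping cells in 0.5 µm slices, deconvolve and threshold the stacks, and calculate volume density as mitochondrial volume/cell volume. GFP densities tend to exceed dye densities, so the two will never be combined.

5. The assay will run at 22 °C in 0.1 M phosphate buffer, pH 7.4, containing 80 mM succinate, 1.5 mM nitroblue tetrazolium, 1 mM methoxyphenazine methosulphate, 0.75 mM azide and 5 mM EDTA. We will titrate succinate to confirm saturation.

6. Calibrated optical density (OD) at 570 nm will be read outside the nucleus every 15 seconds. We will fit the linear portion, roughly eight minutes, and subtract the slope obtained without succinate.

7. The rate in M/min equals (ΔOD/min)/(26,478 M⁻¹ cm⁻¹ × path length in cm). Optical slice thickness will serve as path length once we verify that OD scales with it. The primary outcome is this rate divided by volume density.

If GFP delivery fails, we will measure volume in stained dishes and activity in separate unstained dishes, and report only population averages.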